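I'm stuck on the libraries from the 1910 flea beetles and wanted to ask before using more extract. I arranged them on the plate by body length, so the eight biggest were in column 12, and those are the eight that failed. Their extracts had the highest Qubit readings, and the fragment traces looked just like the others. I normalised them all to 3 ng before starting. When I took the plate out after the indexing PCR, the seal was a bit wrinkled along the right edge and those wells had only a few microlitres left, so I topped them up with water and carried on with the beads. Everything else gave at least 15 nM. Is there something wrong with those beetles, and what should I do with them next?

The beetles are almost certainly fine. The wrinkled seal and low volumes point to evaporation from column 12 during the indexing PCR, which concentrates the salts and stops amplification. Adding water afterwards can't undo that, and sorting by length simply put your biggest beetles on the leaky edge. Inhibition is unlikely, since normalising diluted those extracts the most.

1. Keep the failed libraries and check them by adapter qPCR, with a good library as a control. If they contain library-sized product, a few cycles with P5/P7 primers may rescue them, though possibly with more duplicates.
2. If you saved any unindexed library, repeat the indexing from that in preference, since it costs no extract and should give better complexity.
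3. Otherwise, rebuild two from 3 ng in central wells or capped tubes, alongside a previously successful extract and a blank. If they work, do the other six.
4. If those two fail at full volume while the control works, test for inhibition by mixing a little into the control extract, and repurify with a short-fragment silica method if that suppresses it.

Before rerunning, cycle a sealed plate of water to check the lid pressure and seal, pressing the edges down firmly. In future, randomise specimens across the plate so that position can't masquerade as biology.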